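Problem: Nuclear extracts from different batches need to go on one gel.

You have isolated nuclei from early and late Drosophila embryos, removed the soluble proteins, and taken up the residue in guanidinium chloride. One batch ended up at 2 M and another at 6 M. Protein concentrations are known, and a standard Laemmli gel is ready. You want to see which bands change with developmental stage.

What to expect: Guanidinium forms an insoluble salt with dodecyl sulfate and interferes with stacking. A routine run leaves that material obstructing the wells, while mismatched batches disturb each other's lanes. Discarding the gel at the sight of white wells is premature, though. Extracts near 3 M can give readable bands with no prior purification, probably because sufficient SDS-coated protein moves into the gel at the start.

Remedy:

1. Equalize the guanidinium at 3 M. With V as the starting volume and C as its molarity, weaker extracts need V(3 − C)/5 of 8 M stock, and stronger ones need V(C/3 − 1) of water. For 25 µL aliquots, that means 5 µL of stock for the 2 M batch and 25 µL of water for the 6 M batch. Allow for these additions when calculating protein loads.
2. Add 5 µL of 5× Laemmli buffer per 20 µL of adjusted extract, leaving about 2.4 M guanidinium. Boil and load without letting the tubes stand.
3. Set the supply to 80 V. Leave the wells alone until solid has formed in them and the blue front lies within the stacking gel. Rinsing before then can remove protein that has yet to enter.
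4. With the power off, wash out the wells and exchange the running buffer in the gel compartment. This removes the plug and the excess salt.
5. Resume your usual run, then stain with Coomassie or silver.

If the result is poor: Good lanes have even widths and clear bands at all sizes. For uneven lanes, confirm the molarities and apply a smaller volume. For pale lanes, confirm how much protein was loaded and delay the rinse slightly. Persistent trouble or very dilute extracts justify ethanol precipitation.

Limits: This procedure has had little testing, and its yield relative to cleanup is unknown. Reference proteins run with and without guanidinium, far apart on the gel, will reveal losses or altered mobility. Higher molarities, other gel chemistries, and absolute quantification each need validation.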